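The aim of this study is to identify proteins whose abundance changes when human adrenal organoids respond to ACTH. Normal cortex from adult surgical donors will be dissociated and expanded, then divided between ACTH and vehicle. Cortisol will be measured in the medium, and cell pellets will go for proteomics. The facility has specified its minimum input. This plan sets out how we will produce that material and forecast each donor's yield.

A hasty forecast based on Matrigel domes could blame the donor for a poor yield caused by the culture format. Embedded adult adrenocortical cells grow adherently and are mostly lost on passaging, probably because gel interferes with their self-assembly.

We will therefore base all forecasts on matrix-free suspension. Plates with 24 wells will receive 1.6% Pluronic F-127 in PBS for two hours at room temperature and two PBS rinses. Each well will hold about 30,000 cells in organoid medium containing WNT3A, R-spondin1, EGF and FGFs, refreshed every three days with the aggregates retained.

Expansion will be calculated per donor and passage as recovered cells over seeded cells. The number of starting wells will equal the required cells divided by the product of 30,000 and the expected cumulative expansion, estimated from our first cultures. Projections will stop at passage three, since later growth is much slower. Only preparations whose cortisol rises with ACTH will proceed. Because published support is slim, we will check forecasts against actual counts throughout.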